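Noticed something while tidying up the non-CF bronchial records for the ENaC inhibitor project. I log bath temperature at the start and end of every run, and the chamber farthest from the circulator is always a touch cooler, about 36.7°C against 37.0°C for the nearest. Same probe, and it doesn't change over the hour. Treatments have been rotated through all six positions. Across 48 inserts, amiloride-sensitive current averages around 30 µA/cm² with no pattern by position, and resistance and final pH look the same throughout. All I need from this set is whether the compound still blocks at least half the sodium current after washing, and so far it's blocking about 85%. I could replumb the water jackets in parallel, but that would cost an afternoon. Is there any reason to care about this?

No, I'd leave the plumbing alone. A steady 0.3°C drop is ordinary for water jackets connected in series, and would be expected to shift the current by only about 2%, or less than 1 µA/cm². You've rotated treatments, see no position effect, and have 85% block against a threshold of 50%, so it can't plausibly change your conclusion.

Record the bath temperature as 36.7 to 37.0°C in the methods, keep rotating positions, and finish the set. If the gap ever grows towards a degree, check for trapped air or kinked tubing and top up the circulator before replumbing anything.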